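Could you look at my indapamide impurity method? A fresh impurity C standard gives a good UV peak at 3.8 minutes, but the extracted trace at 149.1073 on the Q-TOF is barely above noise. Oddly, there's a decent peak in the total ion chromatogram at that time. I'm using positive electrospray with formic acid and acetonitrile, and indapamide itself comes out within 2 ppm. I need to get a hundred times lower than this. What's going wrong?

Most likely impurity C is ionising, but mainly at 147.0917, which your 149.1073 trace misses. Your indapamide result makes calibration an unlikely culprit. Average the spectrum at 3.8 minutes, subtract the background and check for these, in order:

1. Oxidation. This aminoindoline readily loses two hydrogens, probably in the spray. Extract 147.0917 (±0.003) from your existing run. If it dominates, quantify on it, with 149.1073 as support that may vanish at low levels. Also look for the radical cation at 148.0995. You can try a lower capillary voltage, although you may be better off using whichever ion dominates.

2. In-source fragmentation. This hydrazine can readily lose ammonia to give 132.0808, or an amino radical to give 133.0886. Lower the cone or fragmentor voltage, collision energy and source temperature, and see whether 149.1073 recovers.

3. Reaction in the vial. Traces of formaldehyde or acetone give 161.1073 or 189.1386, and degradation can give 2-methylindoline at 134.0964. Your UV peak could then be a product, so remake the standard in clean acetonitrile and water, keep it cold in amber glass and inject promptly.

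If the cause is still unclear, reinject at three cone voltages, keeping the UV as your reference. If the ion ratios change while the UV stays constant, that points to the source. Scan from m/z 50 and use a low-mass tune, since settings that suit indapamide may transmit small ions poorly.

Whichever ion you choose should be strong, track the UV peak and be absent from blanks. Match the retention time to your fresh standard, because the degradant 2-methylindol-1-amine also gives exactly 147.0917. Check linearity, repeatability and spike recovery, since the extent of oxidation can vary, and keep the peak well separated from indapamide, which also gives 132.0808. Changing ion may provide much of your hundredfold, but check with a dilution series. For the rest, try targeted MS/MS and a larger injection in weak solvent, diverting the indapamide to waste.

If you still fall short, derivatise with benzaldehyde and follow 237.1386, or move to a triple quadrupole. Either way, indapamide can hydrolyse to impurity C, so avoid heat and strong acid, and reinject one sample after a few hours to check that you aren't making it.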